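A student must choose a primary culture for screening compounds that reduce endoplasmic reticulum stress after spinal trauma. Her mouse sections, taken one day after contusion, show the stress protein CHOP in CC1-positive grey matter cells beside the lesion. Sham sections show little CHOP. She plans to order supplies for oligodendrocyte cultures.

**Do the images justify her order?**

They do not yet. Contusion can make nearby grey matter neurons CC1-positive within a day, so she might screen the wrong cell type.

**Would normal CC1 staining in shams or injured white matter settle it?**

No. The marker can work in both while labelling neurons in injured grey matter.

**How should she choose?**

Because this behaviour is sparsely documented, she should test her own tissue by co-staining CHOP, CC1, SOX10 and NeuN. She should score CHOP per animal in SOX10-confirmed oligodendrocytes and in neurons, then culture whichever population shows induction.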